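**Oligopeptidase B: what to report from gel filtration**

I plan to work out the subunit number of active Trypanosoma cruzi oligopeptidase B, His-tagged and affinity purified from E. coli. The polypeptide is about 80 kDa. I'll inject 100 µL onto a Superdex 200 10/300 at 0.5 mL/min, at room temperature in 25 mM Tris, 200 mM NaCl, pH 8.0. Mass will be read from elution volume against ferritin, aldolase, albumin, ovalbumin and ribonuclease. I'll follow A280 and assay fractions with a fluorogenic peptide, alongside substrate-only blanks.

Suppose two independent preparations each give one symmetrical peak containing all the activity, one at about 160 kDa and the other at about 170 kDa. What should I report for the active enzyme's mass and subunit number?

A peak at 160–170 kDa from an 80 kDa polypeptide reads as a homodimer, since the two preparations correspond to 2.0 and 2.1 subunits. Their difference of about 6% is ordinary scatter for a mass taken from a calibration curve.

Gel filtration responds to hydrodynamic size, so the thing that could undo this reading is shape. For a monomer to elute at twice its mass, its Stokes radius would have to be roughly a quarter larger than that of a globular 80 kDa protein. That takes a markedly elongated or substantially disordered molecule. Oligopeptidase B belongs to the prolyl oligopeptidase family, in which a β-propeller packs against an α/β-hydrolase domain to form a compact body. Neither a short His tag nor modest opening between those domains should add that much size. The enzyme in the peak is also active, so an unfolded chain is not a plausible explanation.

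The remaining conditions suit the measurement. The 200 mM salt suppresses ionic interactions with the resin, the standards bracket the peak, and aldolase, at 158 kDa, elutes almost alongside it. A single symmetrical peak holding all the activity assigns that size to the active species.

Report an apparent native mass of about 165 kDa by gel filtration (160 and 170 kDa in two independent preparations). Under these conditions, the active enzyme is a dimer of two identical subunits of about 80 kDa.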